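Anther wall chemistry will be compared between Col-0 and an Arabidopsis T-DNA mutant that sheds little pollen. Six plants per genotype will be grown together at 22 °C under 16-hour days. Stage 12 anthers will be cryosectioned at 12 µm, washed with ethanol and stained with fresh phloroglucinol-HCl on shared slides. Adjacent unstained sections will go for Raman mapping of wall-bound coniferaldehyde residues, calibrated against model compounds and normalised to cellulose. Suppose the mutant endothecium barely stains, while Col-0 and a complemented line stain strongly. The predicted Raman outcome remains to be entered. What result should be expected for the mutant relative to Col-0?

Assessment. The prediction depends on what a failed phloroglucinol reaction says about the wall. The reagent forms its colour mainly with hydroxycinnamaldehyde residues in lignin, particularly coniferaldehyde. Pale endothecium could therefore reflect less lignin, missing secondary thickenings, or normal amounts of lignin poor in aldehydes. That ambiguity would matter for a claim about total lignin, but the Raman measurement targets the same residues as the stain, and all three explanations leave fewer of them.

Weak colour could also arise with the residues intact, through spent reagent, fading or uneven section thickness. Fresh reagent and equally cut sections on shared slides make these poor explanations for a difference between genotypes. Restricted access is unlikely in cut walls exposed to strong acid, and the ethanol wash removes soluble aldehydes that might inflate the Col-0 colour. Immature anthers would also stain faintly, but sampling is matched at stage 12 under common growth conditions, and complementation ties the defect to the disrupted gene. Even a genuine delay in lignification would appear in the adjacent sections too.

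Normalisation deserves the closest attention, because endothecial thickenings contain cellulose as well as lignin. If the mutant lacks them, the denominator also falls. An unchanged ratio, however, would require cellulose to fall in proportion to an almost complete loss of aldehyde, whereas the primary wall retains cellulose and carries little lignin. Reduced thickening could thus soften the contrast but is unlikely to erase it. Aromatic signals from pollen walls or wall-bound ferulate could add background, although mapping separates endothecium from pollen, and calibration against model compounds helps distinguish the aldehyde contribution.

The expected result is a clearly lower coniferaldehyde-to-cellulose signal in the mutant endothecium than in Col-0, with the complemented line, if mapped, near the wild-type value. Confidence in the direction is high, though staining intensity cannot supply a fold change. This prediction can be entered with the design as it stands.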